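Injecting leaves with pectate lyases is meant to reveal which enzyme softens plant tissue best. I read that their preferred acidities differ so much that a common buffer can leave a powerful one nearly idle. Each needs its own pH profile first.

Neuroscientists comparing real and simulated navigation cells meet something similar. Keeping the busiest moments makes a doughnut-shaped activity pattern clearer in recordings, probably by catching rhythmic peaks, while random sampling favours simulations without rhythms. In both fields, identical treatment helps choose the winner.

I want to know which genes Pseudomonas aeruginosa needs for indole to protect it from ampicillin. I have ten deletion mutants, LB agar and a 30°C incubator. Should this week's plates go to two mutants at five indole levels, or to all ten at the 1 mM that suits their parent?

The second option gives different candidates a setting chosen for one, which shortchanges any that work best elsewhere. Indole concentration is my buffer pH, and a mutant away from its optimum could make a dispensable gene look essential.

I'll take the first option, because a mutation can move the protective dose up or down. For each strain, parent included, I'll find a strongly inhibitory ampicillin dose, then spot dilutions with and without it at 0, 0.1, 0.25, 0.5 and 1 mM indole, enclosing each level separately. Unprotected mutants will also get 0.05 and, if tolerated, 2 mM. Only a flat curve, restored by complementation, will support a requirement.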